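When a preparation provides its own version of a reagent, adding or omitting yours says little about what the process requires.

Extra nitric oxide, for example, scarcely moves the voltage of certain neurons in a snail ganglion. They are sensitive to it, but the ganglion's own output has probably taken the response to its ceiling.

Conversely, omitting an engineered enzyme from tobacco lysate needn't stop its task, the loading of an unnatural amino acid for protein synthesis. The plant's enzymes probably do the same work, so product appears either way.

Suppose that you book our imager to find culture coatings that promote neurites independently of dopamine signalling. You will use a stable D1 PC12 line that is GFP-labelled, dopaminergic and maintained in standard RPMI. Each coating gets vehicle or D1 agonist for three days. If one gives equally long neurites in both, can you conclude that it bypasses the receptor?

The ineffective agonist mirrors the extra nitric oxide, while growth in vehicle mirrors the lysate working without its added enzyme. The hidden supplier here is probably the cells' dopamine. You could be crediting a coating with growth that depends on the very receptor you think it bypasses.

Stable D1 PC12 lines form neurites without agonist even on ordinary collagen, so we advise users to quiet them first. Grow and plate them with the antagonist haloperidol at 10 µM. Wash thoroughly the next day, then run vehicle and agonist wells in 10 µM reserpine to deplete dopamine. On collagen, confirm a low baseline and rescue by 10 µM SKF81297. Claim a bypass only if your coating still gives outgrowth with reserpine alone, and also with the D1 antagonist SCH-23390 at 10 µM.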